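Dear colleague,

A variant caller's job is to find changes in sequenced genomes. One such program checks large deletions against a fixed read-depth cutoff and can reject real ones, possibly because coverage is uneven. A patient with two damaged gene copies then looks like a carrier. Any filter fitted to tidy examples risks hiding the untidy ones, which brings me to your plan.

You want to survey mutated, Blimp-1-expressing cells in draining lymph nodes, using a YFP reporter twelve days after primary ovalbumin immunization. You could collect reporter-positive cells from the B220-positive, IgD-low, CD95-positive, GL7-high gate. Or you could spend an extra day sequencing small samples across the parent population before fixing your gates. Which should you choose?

GL7 is your depth cutoff, and maturing cells may be your missing deletions. In early splenic responses, germinal center cells appear to lose GL7 as Blimp-1 rises. I suspect your first option would likewise favor immature cells, though your tissue, antigen and reporter differ.

Spend the extra day. Plot GL7 against YFP, and sequence dim and bright cells with and without GL7, plus conventional plasma cells and follicular controls. If the splenic pattern holds, GL7-low bright cells should be mutated, and GL7-negative dim cells mostly germline. In that case, keep the former with your GL7-positive reporter cells, and discard the latter.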